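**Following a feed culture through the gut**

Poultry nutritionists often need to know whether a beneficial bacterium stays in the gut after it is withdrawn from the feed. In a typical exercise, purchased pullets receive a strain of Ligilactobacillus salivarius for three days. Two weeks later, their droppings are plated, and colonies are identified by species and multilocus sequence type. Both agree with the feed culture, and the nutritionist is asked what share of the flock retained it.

Such colonies can grow from the feed culture or from bacteria the birds already carried. Sequence typing reads only a few conserved genes, which both may share. If residents exclude the newcomer, total failure can therefore resemble total success. Culture every incoming flock before feeding and save the isolates. Afterward, compare several colonies per bird with those isolates and the feed culture, using whole genomes or a validated strain-specific marker. Count only birds with confirmed matches. How often residents share the type is uncertain, but your baseline isolates let you check.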